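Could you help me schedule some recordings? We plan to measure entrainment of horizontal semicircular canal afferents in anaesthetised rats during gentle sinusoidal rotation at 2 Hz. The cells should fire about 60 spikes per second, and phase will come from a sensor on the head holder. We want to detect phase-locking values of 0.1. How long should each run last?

People will ask about turntable lag, but you measure phase at the head. Run length depends more on whether a single vector sum represents the spikes fairly, since responses of opposite sign wipe each other out when added. Thalamic cells under cerebellar tACS often fire at two opposite phases, probably through convergence of differently oriented Purkinje cells. Longer runs cannot rescue an evenly cancelled score, so those cells need doubled phases too.

That requires opposed drives, and the hair cells of a semicircular canal all face the same way. Gentle rotation excites an afferent in one direction and inhibits it in the other, giving one peak per cycle.

Budget for the ordinary score, then. For N independent spikes, its 99th-percentile chance level is about 2.1/√N. With 1,800 spikes that is roughly 0.05, half your target, so allow about thirty seconds per run and analyse whole cycles.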